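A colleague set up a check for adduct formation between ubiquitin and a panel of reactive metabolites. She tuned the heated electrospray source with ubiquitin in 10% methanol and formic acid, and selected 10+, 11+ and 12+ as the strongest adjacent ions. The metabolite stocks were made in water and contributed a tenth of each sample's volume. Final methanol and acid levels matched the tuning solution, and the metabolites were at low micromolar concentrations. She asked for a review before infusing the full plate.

Her selection is sound, and she can run the plate.

Stock solutions deserve a look because they can introduce a solvent that was missing during tuning. Had these been DMSO stocks, a tenth of the volume could have moved the envelope to lower charge, despite the protein already being in acid. That effect is not seen consistently across labs, and she would have needed to check it with a control at 10% DMSO. Her stocks are aqueous, however, and the final solvent matches the one she tuned in. There is no reason to shift the windows or scan solvent composition.

Using m/z = M/z + 1.007 and an average mass of 8,564.8 Da, she should centre the unmodified protein windows at 857.5, 779.6 and 714.7. Each adduct window lies higher by the added mass divided by the charge. She should keep the source settings unchanged and sum the same three states throughout. The usual look at one full sample spectrum will confirm that the tallest protein peak falls within her selection.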